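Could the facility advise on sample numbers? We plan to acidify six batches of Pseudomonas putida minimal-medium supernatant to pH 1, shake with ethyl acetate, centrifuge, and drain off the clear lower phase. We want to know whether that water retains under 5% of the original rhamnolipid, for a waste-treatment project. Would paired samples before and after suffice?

Analysing one layer of a separation is risky when the conclusion depends on target left in another. At pH 1 you should get a heavy interphase, probably protein that traps rhamnolipid, so disappearance from the water would overstate recovery in the solvent. Anyone harvesting product should work near pH 3 and assay the organic phase.

Your question, though, concerns only the drained water, which you will measure directly. Product at the boundary has left it just as surely as product in the solvent.

Keep pH 1 and send the twelve samples with their volumes. We'll run HPLC and divide final aqueous mass by starting mass for each batch. Expect less than 2% to remain, and report the result as removal.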